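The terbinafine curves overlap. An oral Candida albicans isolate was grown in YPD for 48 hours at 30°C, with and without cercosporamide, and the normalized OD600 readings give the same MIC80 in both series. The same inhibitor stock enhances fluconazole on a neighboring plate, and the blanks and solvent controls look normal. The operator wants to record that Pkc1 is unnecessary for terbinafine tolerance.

Withhold that conclusion and repeat with staurosporine. Cercosporamide can mask Pkc1's contribution with terbinafine, and reportedly makes hypersensitive mutants resistant. The fluconazole plate shows only that the stock is active, since compatibility can differ between drugs targeting one pathway.

Use the highest staurosporine dose retaining roughly 90% growth, normalize each series to its terbinafine-free control, and compare MIC80 again. A decrease implicates Pkc1, pending genetic confirmation. The interference is sparsely documented, so test cercosporamide on a terbinafine-hypersensitive strain if available. Rescue makes the original negative uninformative.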